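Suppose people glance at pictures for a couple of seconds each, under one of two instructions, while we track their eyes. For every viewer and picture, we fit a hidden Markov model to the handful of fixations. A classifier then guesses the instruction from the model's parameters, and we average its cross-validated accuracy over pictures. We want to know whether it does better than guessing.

Those fits began from random values, and another seed can reverse your verdict, even after averaging over many pictures. A permutation test cannot warn you, because it shuffles labels while the fits stay fixed. So choose at least ten seeds beforehand, and repeat everything under each: fitting, cross-validation, and about 2,000 participant-level shuffles. Check that shuffled accuracy averages near 50% for balanced classes. If it is much higher, look for leakage. Then report every seed's accuracy, chance level and p-value. If only some are significant, tell your readers the finding is fragile.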